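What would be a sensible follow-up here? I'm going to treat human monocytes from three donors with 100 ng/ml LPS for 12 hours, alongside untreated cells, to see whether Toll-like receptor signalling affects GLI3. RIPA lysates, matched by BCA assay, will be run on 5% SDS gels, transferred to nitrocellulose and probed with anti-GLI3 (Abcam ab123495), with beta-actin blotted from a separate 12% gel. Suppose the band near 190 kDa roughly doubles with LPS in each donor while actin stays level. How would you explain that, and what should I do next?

Full-length GLI3 runs near 190 kDa, so the band is where it should be. Each donor serves as their own control, and matched protein with level actin makes a twofold loading error in all three unlikely. A separate actin gel doesn't report transfer of a large protein, but uneven transfer shouldn't keep favouring the LPS lanes.

Could the antibody be seeing something else? That protein would have to cross-react, migrate with GLI3 on a 5% gel, which resolves this region well, and rise with LPS. This is possible, but nothing you describe points to it, so GLI3 is the reasonable working assignment. The knockdown you would use to study its function will also confirm the band.

The more useful question is how the protein rises. LPS activates TLR4, which signals through MyD88 and TRIF, and 12 hours allows either direct transcriptional induction or a secondary response to secreted cytokines. Full-length GLI3 could also accumulate because less is degraded or processed into the roughly 83 kDa repressor. Increased synthesis would tend to raise both forms, whereas reduced processing would raise the full-length form at the repressor's expense.

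I would read your result as LPS roughly doubling full-length GLI3, most likely through TLR4. Next, measure GLI3 mRNA by RT-qPCR at about 0, 2, 4, 8 and 12 hours, and blot both protein forms on a gradient gel with an antibody against the N-terminal region. Include LPS with and without the TLR4 inhibitor TAK-242, plus vehicle and inhibitor-only controls. If the mRNA rises first and TAK-242 blocks both increases, you have good evidence for TLR4-driven GLI3 expression, and can move on to knocking down GLI3 and measuring cytokine output.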